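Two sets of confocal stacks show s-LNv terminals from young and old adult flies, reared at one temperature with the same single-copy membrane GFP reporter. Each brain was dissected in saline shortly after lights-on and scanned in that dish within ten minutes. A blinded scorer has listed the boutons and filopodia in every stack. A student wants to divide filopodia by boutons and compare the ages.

Suppose a terminal has F resolvable filopodia on B boutons, and a fraction r survives fixation. The measured ratio is then rF/B. Fixation strips s-LNv filopodia while sparing overall shape, making r small and possibly different between groups. That is why counting requires fresh, unfixed brains.

These brains went directly from dissection to imaging in saline, so that factor drops out, leaving F/B. Reporter and temperature, which may influence remodelling, are matched. The student can therefore calculate F/B for each brain and compare the ages as intended, with brains as replicates.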